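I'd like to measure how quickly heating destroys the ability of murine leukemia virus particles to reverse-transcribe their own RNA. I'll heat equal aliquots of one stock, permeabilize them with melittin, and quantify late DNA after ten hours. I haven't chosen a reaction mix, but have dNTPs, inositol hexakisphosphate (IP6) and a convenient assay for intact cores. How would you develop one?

Unequal input is the usual concern, but aliquots of one stock take care of that.

I'd be wary of developing an activity assay around a test of integrity. Things can hold together while lacking what they need to finish a job. Wounded Hydra offer a comparable warning: one strain activates head-forming genes without ever building the extra heads. Your cores could be just as encouraging while even unheated samples make little DNA, so modest damage might look like complete inactivation.

This reaction has an unexplained need for millimolar ribonucleotides on top of IP6 and dNTPs. Use 6.7 mM neutralized ATP or CTP in 25 mM Tris (pH 7.4), 75 mM NaCl and 3.3 mM MgCl₂, with dNTPs, melittin and 40 µM IP6. GTP, UTP or extra IP6 will stabilize cores without restoring full synthesis, so judge adjustments by DNA yield from unheated particles.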